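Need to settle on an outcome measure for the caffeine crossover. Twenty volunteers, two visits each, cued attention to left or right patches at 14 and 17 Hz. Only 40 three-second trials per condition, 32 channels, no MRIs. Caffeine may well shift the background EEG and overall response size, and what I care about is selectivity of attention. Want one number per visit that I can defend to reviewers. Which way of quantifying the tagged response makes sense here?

Use a normalised attention index, (attended minus unattended)/(attended plus unattended), calculated from noise-corrected amplitudes. The noise correction addresses background shifts, and the ratio cancels any overall multiplicative change in response size.

1. Choose electrodes for each stimulus with a whole-scalp cluster-based permutation test of attended versus unattended, pooling visits. The response peaks contralaterally, but its modulation may lie elsewhere, even ipsilaterally, so compare both maps. Define each volunteer's cluster from the other nineteen to avoid inflating the index, and preregister a bilateral posterior set in case no cluster emerges.
2. Drop the first 500 ms after the cue and take the next two seconds, which puts both tags on exact bins. Use all three seconds if the cue comes well beforehand.
3. Reject trials with eye movements, equalise trial counts across conditions and visits, and average phase-aligned trials before the FFT.
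4. Subtract the mean amplitude of about two bins on each side of each tag.
5. Calculate the index for each frequency, then average the two for your one number.

Compare visits in a model including treatment and period, and report overall amplitude and background noise alongside. Twenty people gives 80% power only for a paired effect of about 0.66 standard deviations, so show the confidence interval.

The ratio becomes unstable when responses approach the noise floor, so preregister a minimum signal criterion, pooled across conditions. If pilot peaks are weak, replace the clusters with a spatial filter such as RESS, which needs no MRI. Fit it across both attention conditions and cross-validate, since it can create peaks from noise. It favours the strongest response, so check that it retains the attention effect.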